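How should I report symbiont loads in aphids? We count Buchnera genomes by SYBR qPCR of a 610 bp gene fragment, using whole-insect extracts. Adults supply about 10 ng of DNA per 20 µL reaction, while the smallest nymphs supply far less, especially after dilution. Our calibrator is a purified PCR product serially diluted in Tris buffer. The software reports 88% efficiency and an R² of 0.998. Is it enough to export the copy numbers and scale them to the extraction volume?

Those copy numbers come from matching each insect's threshold cycle to the calibrator's, assuming equal amplification per cycle. For a product this long, wells with only traces of DNA can amplify much less efficiently than DNA-rich ones. Your calibrator may therefore run late, making adults read severalfold high, while dilute nymph extracts carry a different bias. A good R² cannot reveal this.

Before scaling anything, repeat the run with non-target DNA, such as salmon sperm DNA, at 0.05 ng/µL. That means 1 µL of a 1 ng/µL stock per reaction, added through the common master mix. Supplementing only the calibrator's diluent would leave dilute extracts mismatched. Avoid exceeding 0.1 ng/µL, which can distort apparent efficiencies.

Next, give LinRegPCR the fluorescence without baseline subtraction. For each well, fit log10 fluorescence over four to six exponential cycles and calculate percent efficiency as 100 × (10^slope − 1). Calibrator, adults and nymphs should agree within 70–110%, with blanks negative and melts unchanged.

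The evidence is limited to microbial and soil DNA, and not every mix responds, so include wells without the addition for comparison.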